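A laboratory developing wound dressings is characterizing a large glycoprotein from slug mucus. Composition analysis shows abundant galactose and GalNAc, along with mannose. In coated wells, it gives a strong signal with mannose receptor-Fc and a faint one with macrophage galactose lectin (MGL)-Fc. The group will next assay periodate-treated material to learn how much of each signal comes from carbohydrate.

MGL binds faintly even though its sugars are abundant, which suggests that some may be out of reach.

Let E be a receptor's exposed sites and H its hidden sites. Periodate cleaves vicinal diols, sparing residues such as 3-substituted galactose. If a fraction s of exposed sites survives, and a fraction u of hidden sites both survives and becomes accessible, the available total is sE + uH. Binding therefore rises when uH > (1 − s)E.

For mannose receptor, E is large, so predict a loss. For MGL, E is small, so allow for a gain. Galactose-containing hemocyanins can show such a gain even when PNGase F changes nothing, but unmasking is unproven and slug material may differ.

Because s and u may depend on dose, titrate periodate beside native, mock-treated, and PNGase F-treated samples. Probe the coated protein with several labeled lectins to see what remains. Check any gain using aldehyde reduction, EDTA, competing GalNAc, other Fc-tagged receptors, and an oxidized nonbinding glycoprotein.

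Subtracting oxidized from native binding reflects (1 − s)E − uH, so it cannot be assumed to measure the carbohydrate contribution.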